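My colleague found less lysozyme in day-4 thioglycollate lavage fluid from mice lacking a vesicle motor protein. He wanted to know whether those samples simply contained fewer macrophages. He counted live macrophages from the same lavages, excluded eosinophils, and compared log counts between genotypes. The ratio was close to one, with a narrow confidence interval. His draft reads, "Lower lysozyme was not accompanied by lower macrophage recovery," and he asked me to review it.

The sentence can stand. Matching late counts become misleading when they are offered as proof of normal migration, since sluggish entry might be offset by sluggish departure. Such a claim would call for a brief LPS exit challenge and transwells. His question, however, is how many macrophages were in the samples assayed for lysozyme, and counting those same samples answers it directly. The speed at which the cells travelled does not alter that answer. I recommend reporting the ratio with its interval and proceeding without extra experiments.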